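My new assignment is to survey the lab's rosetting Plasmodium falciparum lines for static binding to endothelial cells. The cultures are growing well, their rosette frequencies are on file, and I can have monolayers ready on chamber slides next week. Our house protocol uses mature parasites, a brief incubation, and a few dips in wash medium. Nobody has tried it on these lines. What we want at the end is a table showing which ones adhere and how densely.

What will actually touch the monolayer? With mature parasites, it will probably be mostly the uninfected cells around each rosette, so I could fill my table with false negatives. Taking those partners away by purification just leaves the infected cells sticking to one another. I need contact to come before stickiness, which means beginning with unpurified rings.

For each line that reaches 60% rosetting in the previous cycle, I'll load 500 µL of synchronized rings per well, at 1% hematocrit and 5% parasitemia, in endothelial medium lacking heparin. They can develop into pigmented trophozoites overnight at 37°C under 5% CO₂.

Dipping could undo it all, because the hold is so slight. Instead, each slide will lie upside down on props in warm, bicarbonate-free RPMI at pH 7.2 for 30 minutes while loose cells drop off. Only then will I fix, stain, and count.

The evidence is narrow and inconsistent across labs, so I should run both stages in parallel, with known nonrosetting binders and nonbinders. Even my positives won't establish sequestration in vivo.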